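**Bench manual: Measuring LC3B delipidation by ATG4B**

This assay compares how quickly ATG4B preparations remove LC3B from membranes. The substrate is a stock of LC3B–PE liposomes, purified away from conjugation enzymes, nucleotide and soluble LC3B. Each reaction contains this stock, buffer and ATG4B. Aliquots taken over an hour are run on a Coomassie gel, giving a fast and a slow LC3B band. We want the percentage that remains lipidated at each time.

Quantify the two bands directly from whole aliquots. A fast band is ambiguous when ATG7 and ATP can generate soluble AMPylated LC3B, which may run with LC3B-II and makes it necessary to pellet the membranes. Here the substrate has been freed of soluble LC3B, and neither ATG7 nor ATP is present, so that intermediate is not carried over and cannot form.

1. **Take a sample before adding ATG4B.** It defines the starting level of lipidation.
2. **Incubate one tube without protease.** This shows whether the substrate is stable for the hour.
3. **Mix, withdraw each aliquot and heat it immediately in sample buffer.** Mixing keeps sampling even, and denaturation fixes the time point. Centrifuging would only delay the stop.
4. **Measure both bands within the linear range, subtracting local background.** Saturated staining distorts their ratio.
5. **Calculate % still lipidated = 100 × fast / (fast + slow).** A ratio within one lane tolerates small loading differences.
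6. **Compare early slopes at equal ATG4B concentrations.** Later points flatten as substrate runs out.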